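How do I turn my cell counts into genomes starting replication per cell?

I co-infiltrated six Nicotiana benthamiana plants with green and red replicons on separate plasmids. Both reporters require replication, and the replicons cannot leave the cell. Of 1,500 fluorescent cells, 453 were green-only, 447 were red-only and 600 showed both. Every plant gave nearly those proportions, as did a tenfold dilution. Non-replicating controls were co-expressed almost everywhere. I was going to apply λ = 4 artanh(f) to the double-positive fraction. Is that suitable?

Yes, it suits these data. That formula misleads when one colour supplies many more founders than the other, as can happen even with both replicons on one plasmid. Doubles then become rarer and the estimate falls too low. The sign would be unequal single-colour classes. Yours are 453 and 447, with the same pattern in each plant, so the equal shares it requires are supported.

Go ahead as follows.

1. Take the double-positive fraction among fluorescent cells. This is f = 600/1,500 = 0.40. Dark cells do not enter the denominator.

2. Convert it to the Poisson mean, λ = 4 artanh(0.40) = 1.69. If your calculator lacks artanh, use the equivalent expression 2 ln((1 + f)/(1 − f)).

3. Calculate the mean among cells that lit up, λ/(1 − exp(−λ)) = 2.08. This is larger because it leaves out cells with no founders, so label the two figures clearly.

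4. Obtain intervals by drawing six plants with replacement, recalculating both figures, and repeating a few thousand times. Take the middle 95% of the values. Resample whole plants because cells from one plant share its growth and infiltration history.

5. Run the same calculation for the diluted inoculum and show it alongside. Its similar proportions, together with your co-expressed controls, argue against delivery being what limits the number.

You can then report λ of about 1.7, or about 2.1 founders per fluorescent cell, with your intervals and a green share of about one half. Include the three counts so that readers can follow the arithmetic.

State the usual assumptions, namely that founders are independent and Poisson-distributed and that nothing spreads between cells. The result covers lineages that became detectable. It is also an average, so some cells will have had one founder and others four or more.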